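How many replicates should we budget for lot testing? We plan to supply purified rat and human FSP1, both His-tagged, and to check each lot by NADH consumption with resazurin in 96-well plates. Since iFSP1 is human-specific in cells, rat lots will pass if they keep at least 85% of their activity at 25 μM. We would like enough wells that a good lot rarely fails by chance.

Best answer: Replicates narrow the scatter around a true value, and you have borrowed that value from a different kind of experiment. A compound that spares one species in cells may have only a limited margin of selectivity between purified enzymes. A high dose can then inhibit both.

If your rat protein truly keeps much less than 85%, adding wells will only make good lots fail more consistently. For rat this is a suspicion, but it is known for mouse. In the NADH/resazurin assay, iFSP1 inhibits purified mouse FSP1 with an IC50 of about 13 μM, against 0.33 μM for human, for reasons that remain unresolved. Your dose would leave about a third of mouse activity.

Before counting wells, titrate verified rat and human lots from about 0.01 to 100 μM, as solubility allows, at your release assay's fixed substrate concentrations. Fit blank-corrected rates relative to solvent. If the curves are well separated, test at the geometric mean of the two IC50 values. That is about 2 μM for mouse and human, but rat needs its own figure. Then repeat that dose in independent runs with both references on the plate, confirm that their ranges don't overlap, and use their scatter to choose your limits and replicate number.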